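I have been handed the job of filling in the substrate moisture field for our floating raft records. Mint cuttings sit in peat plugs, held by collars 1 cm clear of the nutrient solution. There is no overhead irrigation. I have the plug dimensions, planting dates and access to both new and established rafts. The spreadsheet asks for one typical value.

I need to know what bridges that centimetre. Plugs can dry before roots cross, yet three roots stuck together may draw up enough liquid to hold them above 70% water by volume. One value could hide both states. That figure is only a tentative guide for mint, so I will measure. Without raising any plugs, I will score roots as not reaching the solution, separate, or bundled. Then I will oven-dry examples from new and established rafts, recording each group's frequency and percent water: 100 × grams lost / plug volume in cubic centimetres.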